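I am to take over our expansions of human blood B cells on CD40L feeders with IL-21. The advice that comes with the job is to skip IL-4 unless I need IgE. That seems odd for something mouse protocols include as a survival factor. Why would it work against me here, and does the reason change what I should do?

The effect is clear: IL-4 leaves these cultures with fewer live cells and poorer viability, more so on a high-CD40L clone than on a low one. The cause is unsettled. Class switching breaks DNA, which might stall or kill cells that strong CD40L signalling is driving to divide. Alternatively, IL-4 might change IL-21 and CD40 signalling regardless of switching.

Leaving it out works under either explanation. I'll run routine expansions on 10 ng/mL IL-21 alone, and for day 8 IgE I'll use low-CD40L feeders with one dose of 0.1–1 ng/mL IL-4 at plating.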